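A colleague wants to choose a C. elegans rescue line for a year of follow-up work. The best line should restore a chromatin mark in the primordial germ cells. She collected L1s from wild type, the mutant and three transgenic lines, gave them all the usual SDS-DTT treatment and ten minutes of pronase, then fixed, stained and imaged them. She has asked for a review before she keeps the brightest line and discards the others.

Keep all the lines for now, because this preparation cannot separate poor rescue from poor antibody entry. Ten minutes is ample for some strains, but others need 15–30 despite having no reported cuticle abnormality. A fully rescued line could look blank simply because it opens slowly. Extending everyone's incubation would risk losing strains that are ready at 7 minutes.

The essential revision is to let each sample's appearance end its digestion. Repeat with similarly sized pellets, and put 1–2 µL from every tube under the dissecting microscope at intervals of a few minutes. At the first rise in broken worms and free cells, quench that sample with 900 µL L-15 plus fetal bovine serum. Log the time, wash twice and fix. Dissociation should be only partial.

Then confirm somatic staining and score each germ nucleus relative to its nearest somatic nucleus, provided the mutation and transgenes leave somatic signal unchanged. A line that remains unbroken after half an hour and does not stain is untested for rescue and should stay in the collection.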